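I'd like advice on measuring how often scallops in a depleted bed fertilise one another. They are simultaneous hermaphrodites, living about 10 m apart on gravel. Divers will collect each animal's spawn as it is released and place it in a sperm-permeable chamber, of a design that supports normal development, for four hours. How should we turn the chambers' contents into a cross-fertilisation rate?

Most people would worry that confinement harms the embryos, but your chambers support normal development.

My concern is that you want one pathway's output, and will see the output of all pathways together. That exaggerates the wanted one, especially when it is small. Chemists meet this when they take total sulfur as reagent coupled to a film, although much of it is bound to the gold underneath.

Your eggs may enter the chamber with their parent's sperm, while little arrives from neighbours. Any selfing would make the bed look better connected than it is.

In corals that can self, a few percent fertilisation can be entirely selfed even with sealed controls at zero, and selfing can lag by hours. For your scallops this is a suspicion, which only offspring genotypes can settle. Keep a sealed control per animal, and score it alongside the chamber at four hours and again several hours later. Sample tissue from donors and neighbours, rear the larvae, and assign paternity with the mother allowed as father. Your rate is total fertilisation times the fraction outcrossed.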